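When does a failure to bind mean that nothing is there? Certain antibody fragments attach to lone subunits of the HIV envelope protein but leave its closed, three-part assembly bare. The assembly contains the same site, probably covered by the adjoining subunits.

In developing oat grain, an antibody against the wall polysaccharide xylan leaves some cell layers nearly blank. Alkali reveals xylan in them, probably by removing acetyl groups. In each case, binding reports only the sites that a probe can reach.

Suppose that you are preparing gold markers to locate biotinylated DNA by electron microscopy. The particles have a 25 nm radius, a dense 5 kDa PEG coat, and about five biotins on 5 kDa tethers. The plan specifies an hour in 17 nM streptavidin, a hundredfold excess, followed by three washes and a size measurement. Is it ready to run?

The plan relies on small, rare sites that stand no higher than the material packed around them, where a large probe may seldom reach them. Biotin corresponds to the antibody's site, and background PEG to the adjoining subunits or acetyl groups. Markers that fail to load would leave properly biotinylated DNA unmarked, while their size distribution could look normal. Unlike the oat's covering, this coat has to stay, because it keeps the gold dispersed.

At equal PEG lengths, association falls from about 10⁷ M⁻¹s⁻¹ in solution to roughly 10²–10³, probably through burial. Most markers would be empty, so revise the plan:

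1. Keep the 5 kDa tether and use a 3 kDa background.
2. Add particles slowly to stirred 170 nM streptavidin and leave for an hour. If lengths must match, start with micromolar protein.
3. Prepare a short-background reference at 1,700 nM, confirming that loading has levelled off.
4. Wash, equalise particle concentrations, and compare initial capture rates on a biotin surface, subtracting a blocked control and staying well below the transport limit.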